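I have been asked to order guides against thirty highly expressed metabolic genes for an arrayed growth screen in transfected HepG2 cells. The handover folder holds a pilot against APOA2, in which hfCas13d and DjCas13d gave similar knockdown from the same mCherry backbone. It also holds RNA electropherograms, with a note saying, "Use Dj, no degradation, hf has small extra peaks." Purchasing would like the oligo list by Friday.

Ordering commits us to one ortholog's direct repeat, so the enzyme must be right first. Collateral cleavage could slow growth and make an abundant target look essential.

The note rests on rRNA, which can rank these two in reverse. A flawless trace is compatible with DjCas13d perturbing hundreds of genes, and hfCas13d can clip 28S while being gentler overall. Both remain candidates.

I can get a better answer in 48 hours from mCherry, which no guide recognizes. I'll use our most abundant target, matched spacers and a non-targeting control, with four wells per enzyme and guide. After fixed-exposure imaging and background subtraction, I'll express each enzyme's targeting signal as a fraction of its own control. If qPCR shows comparable knockdown, the fraction closest to one determines the order, provided the enzyme-by-guide interaction holds up in a two-way ANOVA.

That readout is unproven for endogenous targets, and thirty genes depend on it. I'll ask to hold the purchase until triplicate RNA-seq of both enzymes against their own controls confirms the choice.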